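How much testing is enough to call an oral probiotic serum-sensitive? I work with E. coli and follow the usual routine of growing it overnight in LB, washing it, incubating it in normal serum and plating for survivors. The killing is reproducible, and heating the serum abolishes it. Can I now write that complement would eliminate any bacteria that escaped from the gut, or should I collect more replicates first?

Add a second growth medium before you add replicates. You have shown that complement kills LB-grown cells, but the same strain can sometimes multiply in serum after growing in glucose minimal medium. More LB runs would never reveal that.

Grow your strain and controls side by side in LB and M9 with 0.4% glucose, supplementing only what a strain requires. Harvest at the same growth phase, wash twice, and dilute to roughly 10⁶ CFU/mL in PBS with calcium and magnesium. Do not let the cells recover in broth. Add one part cells to nine parts normal or heated serum, then plate at zero, one and three hours. Divide each count by its starting value without capping at 100%, since a ratio above one reveals growth. Report both media and base your claim on whichever survives better.

If you can, also test bacteria straight from feces of mice colonized with only your strain, without culturing them. Such cells tend to behave like minimal-medium cultures, though the evidence is narrow and does not cover Gram-positive probiotics.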